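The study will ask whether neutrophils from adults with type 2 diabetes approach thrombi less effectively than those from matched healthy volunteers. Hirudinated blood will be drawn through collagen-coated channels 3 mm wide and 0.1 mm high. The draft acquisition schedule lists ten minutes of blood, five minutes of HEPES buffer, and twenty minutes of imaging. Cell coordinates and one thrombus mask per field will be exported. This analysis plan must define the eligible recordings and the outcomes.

The buffer step precedes the first frame, so every track would be recorded after thrombus growth had ended. Healthy neutrophils slow and lose their upstream orientation under those conditions, which could conceal a group difference.

The schedule is therefore amended. Only recordings made during unbroken whole-blood flow at 100 s⁻¹ will be eligible. Directly labeled blood, under three hours old, will run at 30 µL/min, requiring 0.9 mL plus dead volume. Imaging will span minutes ten to thirty, and successive thrombus masks will replace the single mask.

After excluding rolling cells, we will calculate crawling speed, step angle relative to flow, and distance from cell center to nearest thrombus edge. Each participant's distances will be compared with equally many random tracks of matched length and speed, randomly placed in the same field. Groups will be compared at participant level once healthy controls show both upstream bias and proximity.

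Because evidence on washout is limited, separate washed channels will serve as negative controls and establish the slowing in our apparatus.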